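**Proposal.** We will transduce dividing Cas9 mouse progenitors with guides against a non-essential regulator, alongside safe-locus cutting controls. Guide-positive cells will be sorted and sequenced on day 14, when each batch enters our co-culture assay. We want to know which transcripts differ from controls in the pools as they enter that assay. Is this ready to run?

**Review.** DNA cutting can itself alter expression, but the safe-locus controls account for that.

A lone endpoint long after a trigger can also miss anything that has already subsided. In zebrafish, a replication label supplied after a day of hair cell damage can miss the regenerative divisions, probably because it arrives too late. In sorted knockout pools, even for non-essential genes, a day 3–5 response can fade within the first week. The evidence is mixed, so a search for targets should check day 4, or day 2 for essential genes, before accepting a late negative.

Such fading could happen here without changing your answer. You ask what differs when the assay begins, and a transcript that has returned to normal by then is correctly excluded. Proceed with day 14, and report the results as the state of the pools entering co-culture.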